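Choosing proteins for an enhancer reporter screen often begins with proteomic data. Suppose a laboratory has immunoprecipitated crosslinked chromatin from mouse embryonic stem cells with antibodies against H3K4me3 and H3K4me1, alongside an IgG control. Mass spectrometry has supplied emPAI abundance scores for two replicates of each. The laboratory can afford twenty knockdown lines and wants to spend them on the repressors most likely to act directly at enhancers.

The shortlist depends on sound location calls, so first flag every PRC1 and PRC2 subunit as unreliable. Simply selecting repressors that score higher with H3K4me1 is likely to commit several lines to Suz12, Ezh2, Jarid2 and Mtf2, which bind bivalent promoters.

A pulldown reflects the marks on all the chromatin a protein occupies, however its peaks are annotated. Polycomb proteins spread around weakly active promoters, where both marks are similarly low. They therefore give near ties, with PRC2 tipping toward H3K4me1. Replicates sample the same chromatin and repeat the error.

Average the replicates, retain proteins at least fivefold above IgG, and calculate H3K4me3/H3K4me1. Ratios above one provisionally indicate promoters, and ratios below one indicate enhancers. Set aside the flagged subunits, label other near ties ambiguous, and fill the screen with repressors that clearly favor H3K4me1. Even these may also occupy promoters.

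Evidence for this bias is limited, and no universal margin defines a tie. Before ordering reagents, compare your calls with available ChIP-seq and let the margins of the wrong calls set your cutoff.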